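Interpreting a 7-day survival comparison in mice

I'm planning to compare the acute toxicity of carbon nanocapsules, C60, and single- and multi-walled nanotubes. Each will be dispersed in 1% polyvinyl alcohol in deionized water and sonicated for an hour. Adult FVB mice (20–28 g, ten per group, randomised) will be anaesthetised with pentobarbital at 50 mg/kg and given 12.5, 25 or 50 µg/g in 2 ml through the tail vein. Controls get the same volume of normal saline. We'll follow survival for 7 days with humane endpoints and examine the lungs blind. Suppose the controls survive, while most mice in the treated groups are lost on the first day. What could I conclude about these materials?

I first compare the injection with the mouse. Two millilitres roughly equals its entire blood volume. Controls receive isotonic saline, which mice can tolerate, but treated animals receive essentially pure water, because 1% polyvinyl alcohol contributes almost no osmolarity. I'd expect haemolysis, potassium release and an abrupt sodium fall of roughly 10% or more, on top of volume overload and pentobarbital depression. That could kill within hours without any carbon.

Could the polymer itself contribute? Each mouse gets 20 mg, roughly 800 mg/kg, so I can't exclude that, although its acute toxicity is generally low and water is the stronger suspect. Carbon aggregates could also block lung vessels, but finding black deposits would not establish the cause of death.

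I could therefore conclude nothing about these materials' toxicity or ranking. The likeliest explanation is the hypotonic vehicle, especially if deaths are similar across materials and doses, and I wouldn't run this as written. I'd use an isotonic vehicle, such as 5% glucose with minimal dispersant, and inject about 0.1–0.2 ml slowly. That needs up to roughly 6–12 mg/ml for the top dose, so I'd check dispersion and lower the dose if it aggregates. I'd pilot that vehicle alone first, then include it as the matched control.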